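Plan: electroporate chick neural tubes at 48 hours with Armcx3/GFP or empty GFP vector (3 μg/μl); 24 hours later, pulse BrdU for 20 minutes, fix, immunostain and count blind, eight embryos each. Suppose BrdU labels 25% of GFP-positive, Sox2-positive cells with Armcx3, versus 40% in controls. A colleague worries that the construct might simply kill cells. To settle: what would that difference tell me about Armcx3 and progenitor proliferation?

Let's write down what we are counting: the share of transfected, surviving Sox2-positive progenitors that are in S phase. Simply losing cells does not lower that fraction, because they leave both numerator and denominator. If we start with 40 labelled and 60 unlabelled cells, reaching 25% through death alone means selectively removing half the labelled cells while sparing all the others. Alternatively, nearly 40% of the counted cells would have to be dying and unable to replicate while retaining GFP and Sox2. Either would be substantial toxicity, likely to show as pyknotic nuclei, debris or a thinner electroporated side. Nothing given suggests that, and cleaved caspase-3 staining on adjacent sections would address the colleague's concern directly.

Now let's follow the handling. Windowing cools the egg, electrical pulses injure cells, and concentrated DNA and GFP impose some burden, but the empty-vector embryos share all of these. Twenty minutes of BrdU is too brief for its toxicity to reshape the population. Fixation can mask epitopes, and the acid commonly used to expose BrdU quenches GFP and can weaken Sox2 staining. We should therefore detect GFP with an antibody and process both groups together. To produce our difference, these steps would have to hide over a third of the BrdU-positive cells specifically in the Armcx3 group, and we have no good reason to expect that.

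We can therefore read the result as Armcx3 overexpression reducing progenitor proliferation, with the S-phase fraction down 15 percentage points, or about 38% in relative terms. Because we count only Sox2-positive cells, this is more than dilution by newly differentiated neurons. A longer G1 or the beginning of cell-cycle exit is the likeliest basis, although one pulse cannot distinguish these or exclude a shorter S phase. Cumulative labelling would resolve the kinetics, and knockdown would tell us whether endogenous Armcx-related activity normally plays this role.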